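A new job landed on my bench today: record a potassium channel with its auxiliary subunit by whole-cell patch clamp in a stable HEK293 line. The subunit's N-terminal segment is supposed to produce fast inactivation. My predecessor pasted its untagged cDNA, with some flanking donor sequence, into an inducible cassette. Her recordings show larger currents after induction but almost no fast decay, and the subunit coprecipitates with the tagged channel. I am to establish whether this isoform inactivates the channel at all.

Coprecipitation tells me that the subunit's body is there, but my question concerns its tip. Reading the sequence, I find a methionine at position 21. If the donor bases steer ribosomes to it, I would lose 20 × 0.11 = 2.2 kDa, including the inactivating segment, while assembly could carry on. Patching more cells would only repeat that error.

So my first task is cloning. I'll drop the flanking bases and put the coding region directly after the cloning site and a Kozak element. I won't swap the second residue or tag this end, because either could disturb the function I'm measuring. A second construct will begin at methionine 21, and I'll sequence both from the promoter across the far junction.

Next I'll pull down the complexes and compare them on a gel that separates such close sizes, looking for a single band above the deletion. Then I'll record channel alone, channel with deletion and channel with rebuilt subunit.

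Leader effects like this are thinly documented, so if the bands or traces look alike, I'll get mass spectrometry before declaring the isoform inactive.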